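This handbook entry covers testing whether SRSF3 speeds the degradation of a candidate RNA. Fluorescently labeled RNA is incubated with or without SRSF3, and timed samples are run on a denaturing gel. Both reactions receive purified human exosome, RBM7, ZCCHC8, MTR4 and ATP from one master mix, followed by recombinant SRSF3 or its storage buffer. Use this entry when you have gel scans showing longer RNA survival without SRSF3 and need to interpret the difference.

1. Note how the sample lacking SRSF3 was made. Knockdown in HeLa cells also lowers the NEXT adaptor proteins RBM7, ZCCHC8 and MTR4, which makes slower decay ambiguous. Here one mix supplies equal purified machinery to both tubes, so compare them directly without blotting for those proteins.

2. Subtract background from each full-length band and divide by its time-zero signal. This corrects for differences in starting RNA. Use unsaturated scans so that signal tracks amount.

3. Fit the fraction remaining to exp(−kt), and calculate the half-life as ln(2)/k. A time course reveals differences that a late endpoint can hide. Compare initial rates if the curves are not exponential.

4. Check that RNA incubated with SRSF3 alone stays intact, because protein preparations can carry nucleases.

5. Repeat with independently assembled reactions to estimate uncertainty, and report the ratio of rates with and without SRSF3.

6. If that ratio is reproducibly above one, conclude that SRSF3 directly stimulates degradation in this defined system, since it was the only component varied.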